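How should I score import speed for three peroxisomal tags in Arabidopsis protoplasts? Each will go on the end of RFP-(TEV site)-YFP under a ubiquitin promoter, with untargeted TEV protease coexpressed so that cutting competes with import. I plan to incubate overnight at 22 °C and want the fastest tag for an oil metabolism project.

Best answer: Your timer is an enzyme that binds the cargo, and the destination admits folded complexes. Wherever partners can cross together, a reaction meant to stop at the boundary may continue beyond it. Here TEV could accompany the reporter through the peroxisomal membrane, making a fast tag look as heavily cut as a slow one.

Don't assume that import protects the reporter. In budding yeast, equal cleavage on blots can conceal a roughly tenfold difference in import before cutting, probably through such co-import. In plants this is only a suspicion, which imaging alongside a blot would test.

Score where the RFP ends up. Early cutting strands it in the cytosol, while late cutting leaves it in peroxisomes. Keep reporter expression fixed, titrate protease about a hundredfold, and include none. Find peroxisomes by YFP on a confocal microscope. At one shared dose with both red pools measurable, choose the tag with the highest background-corrected ratio of peroxisomal to cytosolic RFP.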